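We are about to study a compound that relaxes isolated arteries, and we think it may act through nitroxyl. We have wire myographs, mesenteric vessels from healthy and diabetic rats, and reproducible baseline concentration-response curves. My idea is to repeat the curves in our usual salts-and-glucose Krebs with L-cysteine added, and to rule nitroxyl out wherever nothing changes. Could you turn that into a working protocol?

Change the buffer first. In Krebs without a metal chelator, cysteine may barely affect even an established nitroxyl (HNO) donor in healthy rat mesenteric arteries, so an unchanged curve would rule nothing out. Using millimolar cysteine shortly before the curve does not protect you, whereas EDTA restores the inhibition.

1. Make all your Krebs with about 26 µM EDTA. The evidence for this rests on one donor in one type of artery, so use the next step to confirm that it suffices in your laboratory.
2. Run Angeli's salt beside your compound. Obtain complete curves for each in untreated rings and in rings given 3 mM cysteine five minutes before.
3. Do this in both healthy and diabetic vessels. Scavenging can succeed in diseased arteries and fail in healthy ones in identical chelator-free buffer, mimicking a change of mediator.
4. Probe for nitric oxide in separate rings with 100 µM hydroxocobalamin, given 15 minutes ahead. DEA/NO should shift roughly four- to eightfold. Resistance to hydroxocobalamin says nothing about whether cysteine is working, and ODQ suppresses responses to both mediators.
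5. Fit pEC50 and maximal relaxation. Compute ΔpEC50 as the control value minus the scavenger value, and convert it to a fold shift with 10^ΔpEC50. Put confidence intervals on ΔpEC50 and the change in maximum. Accept either a move to the right or a depressed plateau as inhibition.

Interpret each group against its own control. When cysteine inhibits both agents, HNO involvement is supported, although other dilators such as sulfide donors can also be cysteine-sensitive. When it inhibits just Angeli's salt, extracellular HNO is unlikely to explain your compound's action. When it inhibits neither, the assay has failed, and you should check the buffer and reagents before drawing any conclusion.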